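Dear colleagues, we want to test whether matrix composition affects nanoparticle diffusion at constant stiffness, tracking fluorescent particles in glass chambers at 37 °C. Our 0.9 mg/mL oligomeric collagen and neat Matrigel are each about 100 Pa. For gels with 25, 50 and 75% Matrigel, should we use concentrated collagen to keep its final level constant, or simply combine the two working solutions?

Thanks for asking. When two gel-forming liquids are combined, each is a diluent for the other. Stiffness depends steeply on how many strands meet and carry load, so agreement between the starting materials doesn't guarantee anything about their mixtures.

With the working solutions, your particles would meet only half or a quarter as much collagen in the two richer blends. You could attribute a change in their motion to basement membrane chemistry when it came from a softer, less connected mesh.

Blended that way, these gels can be expected to keep their G′ at about 25% Matrigel and be softer than either parent at 50–75%. Dilution and poorer fibril connectivity probably outweigh any gain from filling the pores. So take your first route. To finish at 0.9 mg/mL, the neutralised collagen portion must be 1.2, 1.8 and 3.6 mg/mL respectively. These gels might turn out stiffer, so before you track any particles, send us triplicates of each recipe, made with one Matrigel lot, and we'll measure G′.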